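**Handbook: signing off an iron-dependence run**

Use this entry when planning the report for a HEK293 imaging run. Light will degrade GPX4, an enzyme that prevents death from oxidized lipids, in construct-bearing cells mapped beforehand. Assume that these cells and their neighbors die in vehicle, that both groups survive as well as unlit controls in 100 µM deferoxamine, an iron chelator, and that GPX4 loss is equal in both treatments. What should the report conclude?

Deaths in such runs arise directly from GPX4 loss or through spread. In light-triggered HeLa cells, 100 µM deferoxamine inhibits only spread, while the chelator 2,2′-bipyridyl prevents both. Labs' findings diverge, so compare the two locally whenever deferoxamine leaves triggered cells dying.

1. Read the construct-bearing cells' curve first, because that is where a false negative would arise. Here they survive, so no second chelator is needed.
2. Present neighbors separately, so readers can see both rescues.
3. Report support for iron dependence and continue with deferoxamine, since it protects despite GPX4 loss.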